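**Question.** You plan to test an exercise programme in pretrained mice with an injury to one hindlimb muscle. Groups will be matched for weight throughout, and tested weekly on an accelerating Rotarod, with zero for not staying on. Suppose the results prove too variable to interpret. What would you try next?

**Model answer.** Body weight is the familiar suspect, but matching makes it unlikely to distort the comparison.

The score, however, requires something beyond the function under study, and such scores return false negatives whenever that something is lacking. The enzyme AirID, for example, looks dead when judged by self-labelling, possibly because it offers no accessible site to label.

Here the mouse must try. Trained rats can refuse after spinal contusion, and similar behaviour in these mice would mix false zeros with real latencies, increasing variance and masking benefit. This needs checking.

I would run filmed trials, recording attempt and latency separately under rules written beforehand. With forelimbs intact, an attempt means grasping and working to stay on. Failed attempts score zero, while refusals persisting after a pain check and two rested retries stay blank. I would report refusals by group and analyse them both as missing and as zeros.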